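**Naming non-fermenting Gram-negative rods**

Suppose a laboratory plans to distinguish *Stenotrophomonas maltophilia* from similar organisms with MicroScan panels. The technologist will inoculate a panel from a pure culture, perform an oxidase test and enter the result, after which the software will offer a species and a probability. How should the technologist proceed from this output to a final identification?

An oxidase-negative *S. maltophilia* identification needs no second oxidase test. A positive entry deserves attention because it alters the biotype code and can, unaided, give this species another non-fermenter's name with a high score.

Compare the names obtained from the same wells under each entry. Where the positive decides against *S. maltophilia*, apply the original oxidase product and a different one to a single fresh culture in parallel. Adopt the oxidase-negative biotype when both tests are negative. In every other case, establish the species by an independent method.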